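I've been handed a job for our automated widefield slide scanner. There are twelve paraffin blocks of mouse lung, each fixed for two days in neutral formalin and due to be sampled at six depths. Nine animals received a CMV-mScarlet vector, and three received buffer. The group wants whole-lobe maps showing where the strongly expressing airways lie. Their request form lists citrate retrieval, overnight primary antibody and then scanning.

Before I commit to staining 72 slides, do they need it? Plentiful mScarlet can remain visible after embedding, and the scanner is just a widefield microscope with a moving stage. Hot citrate could destroy a signal that I could have recorded in about an hour.

I'll pilot a known expressing block and a buffer control, keeping neighboring sections. I'll just melt the wax at about 60°C, then give two xylene baths, 95% ethanol, 75% ethanol and water 3 minutes apiece. After mounting in aqueous DAPI antifade, I'll focus on nuclei and scan the red channel promptly.

Autoexposure must be off, with one setting that keeps the brightest cells just under saturation. I want cell-shaped signal well above control airways, and I'll distrust anything that also glows green.

Other labs have had uneven luck even with highly expressed reporters, so I'll immunostain the pilot's neighbor. If the patterns agree, I'll scan the rest without antibodies. Blank or borderline levels will still get stained, as will any where dim cells need counting.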